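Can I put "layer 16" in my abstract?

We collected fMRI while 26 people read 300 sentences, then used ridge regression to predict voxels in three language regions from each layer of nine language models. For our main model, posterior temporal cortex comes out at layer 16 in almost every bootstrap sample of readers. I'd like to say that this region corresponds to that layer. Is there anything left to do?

**Best answer:** Yes, try a second metric. Every bootstrap sample used regression, which can suppress model features that the brain lacks. Representational similarity analysis (RSA) lets those features count, and may settle just as firmly on another layer. Neither has been shown to be the correct choice.

For each layer and each reader's region, compute one minus the Pearson correlation between patterns for every sentence pair. Pick the layer with the highest Spearman correlation to the region's dissimilarities, and score it on held-out sentences. Rescale both metrics' winners from 0 for the first layer to 1 for the last, then average over readers.

Now correlate regression and RSA depths across your 27 model-region pairs. Compare that with each metric's agreement between two sets of 13 readers. Weak split-half agreement points to noise. Strong split-half agreement with much weaker cross-metric agreement means your bootstrap overstated the certainty. The evidence comes from auditory work, so this check tells you whether reading behaves similarly.

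Keep "layer 16" if both choose it. Otherwise, report both with labels and headline whatever they share, possibly just the regions' order.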